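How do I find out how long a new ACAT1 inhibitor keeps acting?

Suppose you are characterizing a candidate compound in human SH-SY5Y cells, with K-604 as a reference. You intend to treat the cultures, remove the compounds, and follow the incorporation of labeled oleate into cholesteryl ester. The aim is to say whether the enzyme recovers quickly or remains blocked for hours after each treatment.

The trouble with this design shows up in the reference wells. When K-604 is washed out of SH-SY5Y cells, esterification climbs well above vehicle, so a control-level reading cannot be taken to mark enzyme recovery. Whether your candidate also does this is an open question. Begin with a mixed micelle assay for both compounds, which tests the extracted enzyme with cholesterol in excess.

First make sure that the assay can see each inhibitor. Lyse treated cells without a washout and compare them with vehicle, using the procedure below. The effect of sub-micromolar K-604 remains visible after detergent and dilution, but another compound's effect might be lost. If the unwashed lysate is fully active, this assay cannot time recovery from that compound.

For each compound that passes, proceed as follows.

1. Prepare treated and vehicle wells in six-well plates for every harvest. Take one pair before washing, give the rest identical washes, and collect at 30, 60 and 120 minutes.
2. To each harvested well, add 75 µL of lysis buffer containing 50 mM Tris, 1 mM EDTA, 1 M KCl, 2.5% CHAPS and protease inhibitors. Measure the protein concentration.
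3. Pipette 10 µL of lysate into 100 µL of micelles composed of 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate.
4. Start the reaction with radiolabeled oleoyl-CoA and hold it at 37°C for ten minutes.
5. Extract into 2:1 chloroform:methanol, resolve by TLC and count the cholesteryl ester band.
6. Plot activity per milligram as a percentage of vehicle from the same harvest.

Allow for very different time scales. Recovery from K-604 takes about an hour in N9 microglia and may differ in your line, while the ACAT1 inhibitor F12511 still inhibits strongly after eight hours of washing. Plate spare wells for late harvests, and rank the compounds by when their micelle activity rejoins vehicle.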